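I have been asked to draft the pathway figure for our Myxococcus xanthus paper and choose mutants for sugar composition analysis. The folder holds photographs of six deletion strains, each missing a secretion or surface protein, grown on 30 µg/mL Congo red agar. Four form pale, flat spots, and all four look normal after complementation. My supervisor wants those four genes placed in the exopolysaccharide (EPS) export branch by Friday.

A red spot forms when cells multiply in the presence of dye and make material that binds it. Failure at either stage gives pallor. Congo red can inhibit envelope mutants at this concentration, and restoring the gene would restore tolerance too. I could therefore be drawing an export pathway out of genes that merely protect the envelope.

Before assigning anything, I need tenfold dilutions of the parent, mutants and complemented strains on 1.5% agar with and without dye, in triplicate. After five days at 33°C, I will divide colony-forming units per mL with dye by those without. The parent's ratio divided by each mutant's gives fold sensitivity.

I also need separate 0.5% agar plates with 50 µg/mL calcofluor white or 20 µg/mL trypan blue, including a known EPS-negative strain that should stain poorly.

Mutants that grow comparably but stain weakly with both become candidates for the figure and sugar analysis, whether or not they are also sensitive. Those with poor survival and normal staining get labeled dye-sensitive, with no detectable EPS defect. The figure must wait for these plates.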